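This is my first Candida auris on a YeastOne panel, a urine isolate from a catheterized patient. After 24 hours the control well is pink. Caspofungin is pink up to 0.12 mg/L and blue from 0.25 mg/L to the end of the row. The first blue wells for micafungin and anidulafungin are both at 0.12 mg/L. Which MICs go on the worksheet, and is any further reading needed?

Enter caspofungin as 0.25 mg/L and the other two as 0.12 mg/L, using the ordinary first blue well. Color becomes unreliable when C. auris leaves the entire caspofungin row pink, which inhibited wild-type cells can do. Such a row has to be judged by a drop in growth of about half against the control. Yours turns blue and stays blue, so it already has a clear endpoint. Neither micafungin nor anidulafungin is above the 0.25 mg/L screening value that would prompt FKS1 sequencing. You can finish the worksheet through your normal procedure.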